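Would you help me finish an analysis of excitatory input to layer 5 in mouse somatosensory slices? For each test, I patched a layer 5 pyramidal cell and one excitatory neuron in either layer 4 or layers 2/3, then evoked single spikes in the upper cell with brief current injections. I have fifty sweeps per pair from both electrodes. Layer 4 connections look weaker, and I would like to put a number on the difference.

You can compare the unitary EPSCs directly. Layer comparisons need extra care when input is evoked by one-photon glutamate uncaging, because the flash also recruits fast parvalbumin interneurons that can stop excitatory cells from firing. Brief halorhodopsin silencing helps reveal that missing input. Your spikes came from current injected into one neuron, so the stimulus did not drive its neighbors, and you can see every presynaptic spike in the recording. There is no need to silence anything.

Align the sweeps to the presynaptic spike and average them, including synaptic failures. Call a pair connected when a short, consistent-latency EPSC stands clear of baseline noise, and measure its peak. Exclude recordings with unstable series resistance.

For each source layer, report connected pairs divided by tested pairs, along with the mean amplitude among connected pairs. Their product gives the average input per tested neuron. Calculate confidence intervals that account for pairs sharing an animal, and compare similar distances and depths, since slicing severs axons. If the layer 4 connections remain weaker, report that difference as measured.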